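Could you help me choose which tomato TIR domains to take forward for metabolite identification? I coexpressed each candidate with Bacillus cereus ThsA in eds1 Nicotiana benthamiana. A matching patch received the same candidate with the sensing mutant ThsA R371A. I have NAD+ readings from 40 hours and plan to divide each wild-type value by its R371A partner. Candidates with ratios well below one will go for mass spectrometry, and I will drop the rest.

Keep every candidate for now, because your denominator is probably depleted too. The SLOG domain seems to hold ThsA off, and R371A consumes NAD+ in these leaves without a producer. A good candidate could therefore give a ratio near one and be discarded.

1. Express R371A alone beside wild type alone, catalytically dead N112A and empty vector. Lower NAD+ than wild type at comparable protein levels indicates autoactivity.
2. Pair wild-type ThsA with each candidate and, separately, with that candidate's catalytic-glutamate mutant. Start at OD600 0.4 per construct, keeping the total at 0.8 with empty vector.
3. Test each candidate alone, diluting until it neither lowers NAD+ nor kills. This may require an OD below 0.01. Use that dose for both its active and dead versions in the pairings.
4. At 40 hours, divide NAD+ with ThsA plus active candidate by NAD+ with ThsA plus dead candidate.

Advance candidates whose ratios are reproducibly below one and whose effect disappears with N112A. Do not require visible death, since leaves can survive partial depletion.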